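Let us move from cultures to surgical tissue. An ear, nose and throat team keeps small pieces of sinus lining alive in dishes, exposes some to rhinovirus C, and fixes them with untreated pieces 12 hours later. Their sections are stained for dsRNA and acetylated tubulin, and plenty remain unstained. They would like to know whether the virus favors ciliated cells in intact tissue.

Would you just look for cilia? In cultures, this infection can scatter apical tubulin while FOXJ1 stays, making ciliated cells look non-ciliated. So stain FOXJ1 too, count positive cells as ciliated even when bare, and note their cilia separately. Divide ciliated infected cells by all scorable infected cells, and compare that with the tissue's overall ciliated share.

Results vary among labs, and tissue may behave differently. Check that tufted infected cells keep FOXJ1, and that bare FOXJ1-positive cells are more frequent among infected cells than in untreated pieces.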